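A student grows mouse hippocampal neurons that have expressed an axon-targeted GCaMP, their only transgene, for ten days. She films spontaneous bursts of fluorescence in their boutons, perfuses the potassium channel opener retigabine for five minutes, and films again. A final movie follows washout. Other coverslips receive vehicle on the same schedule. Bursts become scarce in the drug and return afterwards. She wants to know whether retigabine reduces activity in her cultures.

**Question 1. What is the usual way to read such movies, and when is it flawed?**

Bouton calcium transients are usually taken as a proxy for firing. The weakness is that calcium entry can become uncoupled from spikes when neurons spend days expressing an added ion channel. Fly Kenyon cells carrying NaChBac, for example, can regain ordinary axonal responses while barely firing, probably through local compensation. How widely this happens is uncertain, so a manipulation of that kind is checked by counting spikes against injected current after the full expression period, with cell-body imaging as second choice.

**Question 2. Does that concern apply to these cultures?**

It does not. The ten days refer only to the indicator, which is equally present before, during and after treatment. No channel was added, and the native potassium channels were opened for just five minutes. Compensation that develops over days cannot account for a change on that timescale. She can analyse the boutons in the normal way.

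**Question 3. How should she proceed, and what may she conclude?**

First, she should align the three movies from each coverslip and apply the same bouton outlines throughout. Second, she should subtract background and calculate (F − F0)/F0, taking F0 from quiet intervals between bursts. Third, she should average the boutons in each field and detect bursts with one fixed rule for all conditions. Fourth, she should convert the counts to bursts per minute and subtract each coverslip's baseline rate from its treatment rate. Finally, she should compare these changes between drug and vehicle, grouping coverslips by culture preparation, since boutons in one dish are not independent replicates.

If the fall exceeds that with vehicle, she may conclude that retigabine acutely reduces network bursting. Recovery on washout argues against bleaching or declining cell health as the explanation.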